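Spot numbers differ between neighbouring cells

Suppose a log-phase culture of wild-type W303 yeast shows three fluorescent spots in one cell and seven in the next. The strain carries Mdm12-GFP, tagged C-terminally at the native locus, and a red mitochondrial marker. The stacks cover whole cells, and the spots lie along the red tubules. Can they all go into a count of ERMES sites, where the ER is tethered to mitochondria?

Spots appear where many copies of a tagged subunit gather. Reading them as tethers goes wrong with C-terminally tagged Mmm1, another ERMES subunit, which in about a quarter of W303 cells also forms spots away from mitochondria with no detectable partners.

Your tag is on Mdm12. In wild-type W303 during log phase, its foci remain on mitochondria and coincide with the other subunits, which fits the positions described. A difference in number between cells does not alter that interpretation. Count the spots as ERMES sites and report the distribution per cell.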